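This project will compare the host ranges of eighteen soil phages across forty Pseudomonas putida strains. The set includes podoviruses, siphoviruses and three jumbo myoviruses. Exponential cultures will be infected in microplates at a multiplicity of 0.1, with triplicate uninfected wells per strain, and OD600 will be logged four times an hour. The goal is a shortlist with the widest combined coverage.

**Primary outcome.** All pairs will be scored as R = AUC(infected)/AUC(same-strain control), where AUC is the area under the curve over a fixed 0–24 hours. We will not truncate at the control's entry into stationary phase, because lysis beginning later would be recorded as resistance and could eliminate a broadly active candidate. Host range will be the fraction of strains with R < 0.8, subject to that threshold falling outside control variability.

**Secondary outcome.** Lysis speed will be the earliest reading with a cumulative ratio below 0.8. Slowness will not be grounds for exclusion.

**Sensitivity analysis.** Evidence for delayed lysis is limited, so genome size will not be taken to predict it. Calls will be repeated using the stationary-phase endpoint, and discordant curves examined for delayed lysis or regrowth. Continued decline relative to controls at 24 hours will trigger an extended pilot.

**Selection.** Hits will be checked with purified phage dilutions, using 0.3% overlays where plaques are absent. Candidates will be sequenced to remove temperate phages and chosen for complementary coverage.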